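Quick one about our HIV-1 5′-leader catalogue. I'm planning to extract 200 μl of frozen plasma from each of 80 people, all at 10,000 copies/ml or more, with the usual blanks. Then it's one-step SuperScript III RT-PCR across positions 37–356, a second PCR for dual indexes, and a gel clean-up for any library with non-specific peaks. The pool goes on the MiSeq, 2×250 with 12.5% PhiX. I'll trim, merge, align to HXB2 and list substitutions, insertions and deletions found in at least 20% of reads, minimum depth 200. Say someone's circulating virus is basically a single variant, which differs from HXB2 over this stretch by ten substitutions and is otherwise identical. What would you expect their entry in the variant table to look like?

I'll start with how many genomes actually get sampled. At 10,000 copies/ml, 200 μl holds 2,000 copies. Allowing for extraction losses, partial use of the eluate and incomplete reverse transcription, I'd guess roughly 50–500 become amplifiable templates. An error in one cDNA then accounts for about 2% of reads at most, far below 20%. Sequencing capacity is ample: several million read pairs give tens of thousands per person, and a 320-base amplicon leaves roughly 180 bases of overlap. That length also reaches beyond the LTR, so merged reads should map to the 5′ end of HXB2.

Could the folded leader produce false deletions? Reverse transcriptase can skip hairpins, and shorter products amplify and cluster better. But a deletion starting in 1% of cDNAs needs about a 25-fold advantage to reach 20%, or roughly 10% per cycle sustained over 35 cycles. Full-length product this short is copied well within a normal extension step, so there is little time advantage to gain. SuperScript III's warm reaction and the gel clean-up also help. I'd only expect trouble where degraded RNA or primer mismatches leave a handful of templates.

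I also wonder about the virion's tRNA primer, which may stay annealed through extraction. Copying into it could introduce foreign bases just past the primer binding site, around positions 200–201. However, that product lacks the reverse primer site and needs further copying and recombination to amplify, while ordinary cDNA amplifies directly. I'd expect it to remain a minority, although I'd check any recurring mixture there with an independent reverse transcription after heat denaturation.

So I expect this person's entry to show the ten substitutions, each in roughly 95–100% of reads, with no insertions or deletions. That assumes all ten lie between the primers, since primer-covered bases report the oligo sequence and should be trimmed.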